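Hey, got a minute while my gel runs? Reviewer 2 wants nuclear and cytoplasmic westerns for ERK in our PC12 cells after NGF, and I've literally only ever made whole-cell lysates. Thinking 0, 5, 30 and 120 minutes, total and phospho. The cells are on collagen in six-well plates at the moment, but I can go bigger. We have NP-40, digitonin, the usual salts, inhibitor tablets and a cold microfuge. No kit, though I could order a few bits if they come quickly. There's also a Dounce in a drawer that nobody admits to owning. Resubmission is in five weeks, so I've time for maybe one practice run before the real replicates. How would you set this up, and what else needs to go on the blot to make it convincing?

I'd use a quick NP-40 fractionation and skip the Dounce, since ERK leaks from nuclei during long preps.

1. Grow one collagen-coated 10 cm dish per time point. Reduce serum overnight, then add 50 ng/mL NGF, or your paper's dose, staggering the harvests.
2. Rinse and scrape in ice-cold PBS with phosphatase inhibitors, then pulse-spin.
3. Pipette five times in 400 µL cold PBS with 0.1% NP-40 and protease and phosphatase inhibitors (check your tablets cover both). Save 100 µL as whole-cell lysate.
4. Spin for 10 seconds at about 10,000 g and keep the supernatant as cytoplasm.
5. Wash the pellet once in 1 mL of the same buffer and dissolve in 100 µL Laemmli.
6. Add sample buffer to the others, sonicate anything viscous and boil.

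Run the fractions side by side, stating the cell equivalents loaded. Probe for phospho-ERK, total ERK, lamin B1 and tubulin, showing both markers across every lane. Normalise to each compartment's marker across three biological replicates, since phospho/total alone can hide translocation.

Order missing antibodies today and practise on 0 and 5 minutes. If the nuclei contain tubulin, add a wash. If they're clean but lack ERK, try 0.01 to 0.02% digitonin for five minutes on ice. Fix coverslips alongside, because immunofluorescence sidesteps fractionation losses.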